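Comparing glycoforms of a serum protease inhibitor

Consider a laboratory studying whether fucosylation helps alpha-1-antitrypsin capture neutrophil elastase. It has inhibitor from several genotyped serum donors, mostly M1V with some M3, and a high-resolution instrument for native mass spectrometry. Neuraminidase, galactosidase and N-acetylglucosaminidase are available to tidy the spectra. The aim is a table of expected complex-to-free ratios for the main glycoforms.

The table needs separate entries for each treatment, because digestion can change function. Core fucose favors elastase complexes of sialylated M1V, but removing the sialic acids, or the entire outer arms, erases that benefit while leaving the fucose attached. Untreated references thus overstate the digested fucosylated form's relative binding, and digested data alone miss the effect. Fucose probably positions the glycan tips near the reactive center loop, although this mechanism is inferred.

1. Add the same substoichiometric elastase dose to untreated and neuraminidase-treated aliquots, comparing them wherever both spectra resolve. Establish that digestion is complete, as one sialic acid (291 Da) is easily mistaken for two fucoses (292 Da).
2. Identify pairs differing by just one fucose (146 Da). Analyze M3 separately. It is only 14 Da lighter than M1V and has no fucose effect even when sialylated.
3. Compute R = complex intensity/free inhibitor intensity, followed by F = R(monofucosylated)/R(non-fucosylated), from at least three independent experiments. These quantities are not equilibrium binding constants.
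4. Enter one shared reference when F and its uncertainty stay inside the assay's tolerance around one. Expect a shared entry for desialylated M1V and two entries for sialylated M1V. If the desialylated F exceeds one, look for remaining sialic acid or overlapping adducts.
5. Assign linkages in a further aliquot with neuraminidase plus galactosidase. Antennary fucose shields one galactose, making its isomer 162 Da heavier than the core isomer. Should GlcNAc adducts interfere, N-acetylglucosaminidase extends the gap to about 365 Da.
6. Map the sites by glycoproteomics. Roughly nine tenths of the fucose at Asn271 (precursor numbering) is core-linked. Antennary fucose and extra branches occur mostly at distant Asn107 and have no known effect, but the evidence for antennary fucose rests on trimmed protein and cannot exclude an effect in the intact molecule.

Repeat the paired comparison for each new protein and variant. Alpha-1-antichymotrypsin, for example, still requires glycoform-specific references after desialylation.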